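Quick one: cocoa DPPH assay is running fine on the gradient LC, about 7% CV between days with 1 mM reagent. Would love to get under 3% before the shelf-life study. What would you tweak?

I'd first normalise every run to its own DPPH controls and a fresh Trolox curve, reporting Trolox equivalents, because daily differences in reagent strength are the likeliest source. If you already do that, start with concentration and timing.

- Check that 1 mM is enough, since water-rich gradients consume radical and the loss may vary between days. Inject DPPH alone at 0.5 to 3 mM and work where the area ratio of radical (517 nm) to reduced form (330 nm) levels off without detector saturation, perhaps 2.5 mM after mixing. Scale up extract and Trolox to match.
- Fix the interval from mixing to injection, say 60 minutes within a minute, in the dark at 25 °C. Cocoa procyanidins keep reacting in the queue, so stagger the preparations.
- Make sure the DPPH is fully dissolved. Prepare it daily and check that a dilution to 100 µM reads consistently, near 1.1 at 517 nm.
- Aim for 40 to 60% inhibition, and dispense methanolic solutions with a positive displacement pipette.
- Inject an age-matched control every five or six samples. If its area wanders and you only need the DPPH peak, try isocratic 80% methanol on a dedicated column, flushing between batches, since cocoa residues can also consume the radical.

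Before the study, run frozen aliquots of one extract alongside fresh extractions in triplicate on five days. If only the fresh ones vary, tighten defatting and extraction instead.

Getting below 3% is ambitious. If you stall near 4%, store each time point sealed at −80 °C and analyse them together in random order, which removes the day effect from the comparison.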